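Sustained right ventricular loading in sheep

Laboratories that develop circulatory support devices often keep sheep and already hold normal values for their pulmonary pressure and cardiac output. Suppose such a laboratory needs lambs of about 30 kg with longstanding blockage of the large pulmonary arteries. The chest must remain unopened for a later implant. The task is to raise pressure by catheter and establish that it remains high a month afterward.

The choice of embolus largely decides the outcome. An animal's own clot is broken down, while microspheres pass into peripheral vessels. Adding silk pieces of 1.5–3 cm to beads tends to give mild hypertension while still endangering the ventricle. Long silk behaves differently, forming durable, fibrin-coated plugs in main and lobar arteries, probably because it tangles. It needs no clot, beads, drugs or ligation.

The technique rests on limited experience in young male pigs, and the best length is unknown. In sheep it should begin as an approved pilot.

First map the pulmonary branches by angiography, checking that the supply to the right cranial lobe can be spared. Prepare thirty 15 cm strands of sterile size 0 silk for each session. Ventilate the anesthetized animal with room air at normal carbon dioxide tension, since altered gases change vascular tone. Advance a long 6 Fr sheath into the left pulmonary artery, and exchange its valve for a Y-connector carrying a thin pressure catheter. Load a single strand into a 10 mL syringe of saline, flush hard and repeat. Pigs generally need 15–30 strands, but the sheep's response must set its dose.

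Treat the right side a week later, beyond the cranial branch, and the left again a week after that. End the successive sessions when mean pulmonary pressure exceeds 40, 45 and 50 mmHg. Declining cardiac output, mean systemic pressure under 60 mmHg or complete occlusion ends a session immediately. Deaths can occur despite these precautions.

Four weeks after the final session, repeat catheterization alongside shams, and verify the plugs by angiography and necropsy. The porcine expectation of about 50 mmHg is only a guide. If pressure is low, locate the silk before adding another insult. Silk also provokes foreign-body inflammation, and overt heart failure should not be expected at this stage.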